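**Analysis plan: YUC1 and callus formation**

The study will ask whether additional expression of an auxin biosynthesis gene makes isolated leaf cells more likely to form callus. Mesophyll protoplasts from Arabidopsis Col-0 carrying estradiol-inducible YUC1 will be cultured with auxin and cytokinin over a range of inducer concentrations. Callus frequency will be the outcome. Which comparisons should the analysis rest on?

**Primary comparison.** We will compare the line with identically treated wild type at every concentration, zero included. XVE-YUC1 protoplasts outperform wild type before any estradiol is supplied. An analysis of induced against vehicle wells would discard that advantage and could label a beneficial gene ineffective or harmful.

**Data required.** Each independent experiment will include both genotypes untreated, with vehicle, and with 0.1, 1 and 5 µM estradiol. All treated wells will contain 0.1% DMSO, and scoring will take place on day 14.

**Calculation.** Frequency will be calli divided by protoplasts plated. For each treatment, we will subtract the wild-type frequency from the line's within each experiment, then report the mean difference and its confidence interval. We expect an advantage without estradiol and at 0.1 µM, and none at 1 or 5 µM.

**Attribution.** Leaky expression is the probable source of the uninduced advantage, although another line difference could produce it. We will check with transgene-specific transcript measurements and an independent line.

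**Dose selection.** We will use comparisons within the line to choose its working concentration, and comparisons with wild type to state its benefit.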